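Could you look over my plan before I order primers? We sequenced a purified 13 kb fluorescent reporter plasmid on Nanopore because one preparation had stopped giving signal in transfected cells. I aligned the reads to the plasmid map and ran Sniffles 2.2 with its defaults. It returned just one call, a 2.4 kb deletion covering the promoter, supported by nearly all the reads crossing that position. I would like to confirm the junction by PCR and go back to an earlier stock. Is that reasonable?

Yes, go ahead. A single Sniffles call can mislead when another event exceeds 50 kb, because the caller then applies a depth filter that can discard real deletions and gains. That is when I would withhold a genotype, plot depth and relax the filter. Your entire plasmid is 13 kb, so no deletion in it can reach that size, and changing those settings would gain you nothing. View the junction reads, place a primer on each side, and confirm the shortened product. Test the earlier stock with the same pair.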